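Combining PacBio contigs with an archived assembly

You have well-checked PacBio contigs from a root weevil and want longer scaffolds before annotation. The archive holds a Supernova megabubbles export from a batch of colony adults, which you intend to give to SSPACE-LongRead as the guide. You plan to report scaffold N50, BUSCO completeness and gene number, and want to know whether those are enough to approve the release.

A release approved on those figures could overstate both genome size and gene number. N50 measures contiguity, and the BUSCO completeness total includes duplicated genes, so both can look excellent in an inflated assembly. In one weevil species, this scaffolder and this sort of guide leave most BUSCO genes falsely duplicated despite clean contigs. Measure the extent in your own material, whichever instrument supplied the contigs.

Likely cause: The export holds alternative haplotypes together, and these are thought to be placed as different loci. Copying by the combining step itself has not been excluded.

Diagnosis:

1. Estimate genome size from the k-mers of one individual.
2. Set aside scaffolds shorter than 250 bp. Record length and duplicated BUSCOs for the contigs, the guide and the output.
3. Keep the output if duplication is still low and its length matches the estimate.
4. If not, map reads to an assembly in which each suspect gene appears once. The original contigs will serve if they meet that condition.
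5. Compare the suspects' depth with that of single-copy genes. About double supports a true duplication, which should stay. About equal indicates false copies, although it cannot tell you which process made them.

Fix for false copies:

1. Abandon the inflated output. Another round of scaffolding can improve the duplication score while leaving the excess sequence in place.
2. Assemble linked reads from one adult and export in pseudohap2 style. Take one of the two files as the assembly itself. This greatly lowers duplication compared with megabubbles and preserves BUSCO completeness.
3. Look for leftover allelic copies, shown by duplicated BUSCOs, half-depth regions and length beyond the k-mer estimate. In some species, roughly one BUSCO in ten is still duplicated at this stage.
4. If such copies are present, run Purge Haplotigs and check again.
5. Repeat the diagnosis after any new scaffolding, including with a pseudo-haplotype guide, and release the assembly that passes.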